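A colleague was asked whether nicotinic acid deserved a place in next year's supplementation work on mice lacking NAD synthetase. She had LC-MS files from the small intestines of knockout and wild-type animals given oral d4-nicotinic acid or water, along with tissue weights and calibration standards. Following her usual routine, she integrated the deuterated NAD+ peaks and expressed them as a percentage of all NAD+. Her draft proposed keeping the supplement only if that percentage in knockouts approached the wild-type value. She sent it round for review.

The decision rule needs changing, because it could discard a supplement that works. Base the choice on how much NAD+ the dosed knockouts gained over knockouts given water.

Nicotinic acid can be converted to its riboside, NAR. The enzyme BST1 can then replace NAR's deuterated base with the animal's own nicotinamide, giving unlabeled nicotinamide riboside (NR). NR reaches NAD+ without the synthetase. A large gain can therefore coexist with a labeled percentage near zero.

The existing files should support the revision:

1. Sketch each candidate route, marking where the ring is kept or exchanged.
2. Integrate NAD+ from M+0 to M+4, correct for natural abundance, and convert to nmol per gram. Expect retained rings mostly at M+3, since redox cycling removes one deuterium.
3. For each genotype, compute Δ = dosed mean − water mean for unlabeled, labeled, and total NAD+, with confidence intervals.
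4. Judge the supplement by the knockout Δtotal.
5. Extract the isotopologues of NAR, NR, and nicotinamide to work out the route.

If ΔM+0 accounts for the gain, and labeled NAR and unlabeled NR both rise, base exchange is supported. Without those intermediate changes, slower NAD+ consumption remains a possible explanation. A mostly labeled gain in wild types would confirm that the tracer worked. Check nicotinamide before interpreting any label in knockouts, because exchange with labeled nicotinamide can imitate direct incorporation.

Even a clear gain would justify only a pilot at the intended feeding dose. Evidence for this bypass is thin and concerns large oral doses in mice. BST1 needs millimolar NAR to work near capacity, so ordinary dietary amounts may do little. The report should also leave the responsible enzyme open unless removing BST1 abolishes the rise.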